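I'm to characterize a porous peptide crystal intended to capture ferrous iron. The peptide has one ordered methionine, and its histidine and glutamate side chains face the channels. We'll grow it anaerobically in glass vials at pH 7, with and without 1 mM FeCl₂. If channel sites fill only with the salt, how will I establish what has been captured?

I'd be tempted to name the guest after the feed. Yet a binding material can concentrate a trace impurity that it prefers, while taking up enough feed to pass a test for it. Protein sites supplied with manganese can hold mostly stray zinc, probably for that reason. Zinc generally binds these ligands more strongly than ferrous iron too, so I might overstate our iron loading. For this material, that's only a suspicion.

An iron-edge jump won't dispel it, so I'll examine the sites at the other candidates' edges as well. First I'll record 12 keV emission spectra from both batches. Then I'll collect low-dose anomalous data on one crystal at 7.07 and 7.17 keV for iron, 9.60 and 9.70 keV for zinc, and around any other detected metal's edge, scaling to the methionine sulfur. I'll call the sites iron alone only if good data show no other jump.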